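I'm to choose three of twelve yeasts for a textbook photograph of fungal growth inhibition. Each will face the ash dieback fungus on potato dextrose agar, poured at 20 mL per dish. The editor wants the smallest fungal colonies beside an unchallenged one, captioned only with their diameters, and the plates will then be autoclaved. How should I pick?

Uneven agar depth could distort the sizes, but the fixed volume takes care of that.

I'd be judging antagonists by how far their opponent spreads, which records past growth and leaves survival unknown. That misleads when size stands in for lasting damage. In a biocontrol screen, it can promote a yeast that merely pauses the fungus and discard one that kills a wide colony.

Some of my twelve may well be killers. Would knowing which ones change my choice? The picture and caption claim only that the colonies are smaller, and a diameter is just as true of dead mycelium as of living. Nothing will be grown from these plates afterwards.

I'll measure diameters before the unchallenged colonies reach the rim, average the replicates, and photograph the three pairings with the smallest.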